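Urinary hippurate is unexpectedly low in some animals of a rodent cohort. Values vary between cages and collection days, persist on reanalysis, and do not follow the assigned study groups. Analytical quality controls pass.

The likeliest explanation is a difference in gut microbial activity between cages. Much of urinary hippurate comes from benzoate that bacteria produce from plant compounds in chow, and cage mates share flora through coprophagy. Check supplier batch, room moves and any medication, including antibiotic courses, which can lower hippurate even when injected. For the next cohort, acclimatise for two to three weeks, mix bedding before allocation and spread treatments across cages.

Food intake is next, and fits the daily variation well. Fasting, eating less in metabolic cages or switching to purified diet all lower hippurate quickly. Use one chow lot, record intake and collect at the same time each day.

Collection is the third candidate, since bacteria from feces or dirty funnels can hydrolyse hippurate, and leaking water bottles dilute it. Collect into chilled tubes, centrifuge promptly and freeze at minus 80 °C.

Your existing data may separate these. If normalising to creatinine removes the difference, it was dilution. High benzoate and glycine suggest breakdown in the tube, while raised 3-hydroxyphenylpropionic acid or shifts in other microbial metabolites favour the flora. Low citrate and 2-oxoglutarate suggest reduced feeding.

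If it remains unclear, compare fresh and cage-collected urine from a few low and normal animals, and save feces for 16S sequencing. Keep these animals in the analysis, with cage and collection day in the model.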